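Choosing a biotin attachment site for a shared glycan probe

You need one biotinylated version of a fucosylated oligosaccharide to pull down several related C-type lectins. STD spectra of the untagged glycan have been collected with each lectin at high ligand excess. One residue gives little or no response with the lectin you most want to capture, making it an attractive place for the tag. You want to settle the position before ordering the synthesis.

Overlay each lectin's unfiltered off-resonance spectrum on a matched free-glycan spectrum before trusting any map. A key residue can broaden through binding exchange until it yields no STD, even with abundant ligand, so tagging it could destroy binding.

If particular lines broaden severely only with lectin, treat those positions as probable contacts. Replace that lectin's percentages with a diagram marking both broadening and clear STD, and keep biotin away from both. Choose among residues that remain sharp and lack STD with every lectin. Confirm that a competitor sharpens the broadened lines.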